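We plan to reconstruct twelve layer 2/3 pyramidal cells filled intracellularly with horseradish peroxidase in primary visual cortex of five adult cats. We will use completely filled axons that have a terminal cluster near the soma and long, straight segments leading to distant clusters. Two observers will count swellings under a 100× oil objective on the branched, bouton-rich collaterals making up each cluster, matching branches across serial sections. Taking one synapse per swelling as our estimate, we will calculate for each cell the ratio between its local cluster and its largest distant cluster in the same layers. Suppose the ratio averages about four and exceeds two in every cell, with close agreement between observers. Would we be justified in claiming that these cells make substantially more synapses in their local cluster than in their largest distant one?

One synapse per swelling is an approximation, since some swellings make two, some make none, and some synapses sit on stretches with no visible swelling. Because you are taking a ratio within each cell, any error common to both clusters cancels. To erase a fourfold difference, distant clusters would need about four times as many synapses per counted swelling as local ones, and even your weakest case would need more than twice as many.

Is there anything that different about the two samples? There could be if you were comparing terminal branches with the long, straight trunks, which are often myelinated and can look beaded without making synapses. But you are counting bouton-rich collaterals at both ends, on the same axon and in the same layers. Boutons on such pyramidal collaterals usually make a single synapse. A modest difference between sites is conceivable, but a severalfold one is implausible.

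Fading of the peroxidase with distance would be more dangerous, because it would remove distant boutons selectively, and both observers would agree on the same undercount. Your restriction to completely filled axons addresses that, while matching branches across serial sections limits both lost branches and double counting. It also keeps stray labelled axons near the injection from being credited to your cell. Dense dendritic staining around the soma might conceal a few local swellings, but that would reduce your ratio. Shrinkage changes lengths and densities while leaving total counts essentially alone.

Twelve cells from five cats are not twelve independent animals, yet a ratio above two in every cell means that no single cat or exceptional neuron carries the result. Choosing the largest distant cluster makes the comparison demanding, although it does not tell you whether the local cluster outweighs all the distant ones together.

You would be justified in making the claim as worded, for cells with this axonal pattern. I would be confident that the local excess is substantial, and would present four as an estimate from swelling counts.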